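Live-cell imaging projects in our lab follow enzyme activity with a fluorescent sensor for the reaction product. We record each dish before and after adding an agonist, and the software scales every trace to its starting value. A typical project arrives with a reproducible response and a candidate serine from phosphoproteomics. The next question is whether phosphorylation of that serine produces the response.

1. Clone alanine and glutamine versions of any untested site together. Alanine looks more like serine, yet at PLD1 Ser-505 it reportedly inactivates the lipase, making the functional S505Q the useful mutant. This is a lone precedent, so either residue may work elsewhere.

2. Turn off baseline scaling and use calibrated readings. Scaling makes dead and healthy enzymes start at the same value. If the sensor cannot resolve resting activity, use a biochemical assay.

3. Measure resting mutant (M), wild-type (W) and empty-vector (V) cells at matched construct expression, then compute (M − V)/(W − V). Subtraction stops endogenous activity from disguising a dead construct. If background dominates, silence the native enzyme and use resistant constructs.

4. Select a mutant near one, allowing for replicate variation, before opening agonist traces. Otherwise, the flattest trace may tempt you toward a broken enzyme. If neither passes, this pair cannot answer the question.

5. Compare absolute and scaled responses with wild type. Confirm kinase activation and reduced mutant phosphorylation, since failed stimulation also flattens traces.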